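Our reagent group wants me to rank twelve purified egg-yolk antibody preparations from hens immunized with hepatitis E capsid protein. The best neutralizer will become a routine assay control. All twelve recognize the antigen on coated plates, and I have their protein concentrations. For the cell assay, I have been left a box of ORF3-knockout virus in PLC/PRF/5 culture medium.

Can these antibodies actually touch their target? The knockout label suggests bare capsids, but PLC/PRF/5 cells still release plenty of membrane-wrapped virus without ORF3. That barrier should exclude chicken antibodies too, so I might discard excellent preparations.

I will therefore remove it exactly as for wild type, bringing the clarified medium to 1% sodium deoxycholate for 2 hours at 37°C. Next I will collect the virus in a 50 kDa polyethersulfone ultrafiltration unit, spinning for 10 minutes at about 3,300 × g. A virus-free blank will tell me whether toxicity calls for buffer exchanges.

The evidence is limited to one strain and a few animal sera, so I will first compare treated and mock-treated portions using established positive and negative sera, and check that treatment raises density in iodixanol.

With a fresh infectivity titer, I can pilot 100 focus-forming units against fourfold antibody dilutions for an hour at 37°C, including nonimmune yolk antibody. I will rank by the concentration that halves the foci, noting that it applies to stripped virus.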